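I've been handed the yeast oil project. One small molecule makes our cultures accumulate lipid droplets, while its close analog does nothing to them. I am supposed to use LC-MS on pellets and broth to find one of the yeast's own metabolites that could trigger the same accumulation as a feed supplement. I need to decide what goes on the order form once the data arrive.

I shouldn't order only what climbs in the pellets. In cultured human preadipocytes, a metabolite can fall inside, rise in the medium below the intensity threshold, and still mimic the drug when added. For yeast, I'll assume a falling metabolite stays eligible until tested.

So I need vehicle, inducer and analog cultures. I'll keep changes in both directions that occur with the inducer but not the analog, and search the raw broth files for their faint peaks. Those compounds get ordered first and titrated against droplet staining and viability.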